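A clear halo on milk agar tempts us to call a Pseudomonas colony a cooperator, one that digests protein for its community. But the halo mainly reveals one secreted enzyme, and growth on protein needs a second. Some halo formers rely on neighbours for that one. Testing a single requirement inflates the count of cells that meet them all.

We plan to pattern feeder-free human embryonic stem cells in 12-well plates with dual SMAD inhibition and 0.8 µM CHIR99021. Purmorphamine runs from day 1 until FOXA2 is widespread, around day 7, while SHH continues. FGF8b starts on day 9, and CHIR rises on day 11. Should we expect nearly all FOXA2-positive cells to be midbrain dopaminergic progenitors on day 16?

Again, one requirement is standing for several, so cells lacking the others will pass unnoticed. FOXA2 is our halo, and the midbrain marker EN1 is our second enzyme, although nothing here implies cheating. The EN1-positive fraction may fall well short of the FOXA2 count. Staining for LMX1A and OTX2 will not expose the gap, since they too spread before identity is complete.

Widespread FOXA2 does not mean that Hedgehog stimulation has finished its work. On limited evidence, and for unknown reasons, longer purmorphamine exposure raises EN1 without shifting those three percentages. Keep it at 2 µM, with 100 ng/mL SHH, through day 16. Run the original schedule alongside in three differentiations, and choose by the share of all nuclei expressing both EN1 and LMX1A, confirming that FOXA2 and OTX2 are retained.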